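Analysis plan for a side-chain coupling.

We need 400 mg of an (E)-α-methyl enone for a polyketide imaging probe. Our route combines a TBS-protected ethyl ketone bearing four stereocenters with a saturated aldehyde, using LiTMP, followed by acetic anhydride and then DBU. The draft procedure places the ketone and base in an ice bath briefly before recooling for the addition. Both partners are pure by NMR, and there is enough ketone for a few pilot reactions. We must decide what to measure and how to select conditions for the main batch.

The principal variable will be the highest internal temperature during enolization. With ketones of this kind, going above −30 °C can produce about 3:1 E/Z two reactions later, while a −50 °C limit gives excellent E selectivity. Selecting on aldol yield would wrongly assume that DBU converts every diastereomer to E. Recooling and excess DBU will not be treated as safeguards.

1. Two small pilots will each start with ketone at about 0.05 M in THF. We will add LiTMP (2 equivalents) dropwise at −78 °C and stir for 30 minutes, logging the internal temperature.
2. One pilot will spend 20 minutes at −50 °C, and the other will receive the drafted ice-bath treatment. This check is worthwhile because the evidence is narrow and the mechanism is unproven.
3. Both will return to −78 °C and receive aldehyde (1.5 equivalents). After 2 hours, we will quench with aqueous bicarbonate, chromatograph and pool all adducts, so that fraction selection does not bias the comparison.
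4. Each pool will react with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes, followed by pH 7 buffer and purification.
5. The acetates will stir with DBU (35 equivalents) in THF overnight at room temperature before another pH 7 quench.
6. Before purifying, we will integrate the β-vinyl protons and calculate percent Z as 100 × Z/(E + Z). The E signal should be the downfield one, near δ 6.6. An NOE between the α-methyl and γ-protons will confirm it.
7. We will choose conditions only after elimination, adopting the cold procedure if its pilot confirms high selectivity and good conversion. Material estimates will assume roughly 60–65% yield over the three reactions.

If the main batch accidentally exceeds −30 °C during enolization, we will budget for about one quarter Z and an isomer separation, or remake it colder.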